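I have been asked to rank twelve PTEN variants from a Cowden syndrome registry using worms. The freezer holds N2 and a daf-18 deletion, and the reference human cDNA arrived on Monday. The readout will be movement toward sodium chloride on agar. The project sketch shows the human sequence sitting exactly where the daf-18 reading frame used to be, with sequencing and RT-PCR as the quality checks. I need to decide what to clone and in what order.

Everything depends on the reference strain rescuing, and the sketch puts that at risk. Flanked by the daf-18 promoter and daf-18 3′ UTR, PTEN can pass both quality checks and still leave worms avoiding salt. I would have no range in which to rank anything, even though the protein can work from one copy.

First, I will clone the arrangement that does rescue: native promoter, GFP::T2A, PTEN in frame with a stop, unc-54 3′ UTR, then the loxP-flanked neomycin resistance and pharyngeal GFP cassette. I must resist trimming it. More protein is the plausible explanation, but it is unproven, the UTR's share is unknown, and the support is a single gene. Codon optimization and added introns are untested alternatives. We are not studying native UTR regulation, which would rule this design out.

Second, I will cut just past the start codon, with roughly 500 bp arms on either side of the worm reading frame. Expression starts on integration, so the cassette can stay and mark my crosses.

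Third, I will reuse that guide and those arms without PTEN, giving a better matched null than our freezer strain.

Fourth, I will test N2, null and reference on the same day. Gradients form overnight from a 50 mM NaCl plug, and each plate gets 100–200 adults for 40 minutes. The index is (A−B)/(A+B), for A animals in the salt zone and B in the control zone. My sample size is the number of plates. I can accept incomplete rescue if the gap from the null is comfortably wider than their spread.

Should rescue fail, I will overexpress the cDNA in the relevant tissue from an extrachromosomal array. Rescue there sends me back to expression design. If the protein cannot work with worm partners, I will edit conserved daf-18 residues.

Last come the twelve variants, built identically and judged against reference PTEN, along with inactive G129E, which should score like the null.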